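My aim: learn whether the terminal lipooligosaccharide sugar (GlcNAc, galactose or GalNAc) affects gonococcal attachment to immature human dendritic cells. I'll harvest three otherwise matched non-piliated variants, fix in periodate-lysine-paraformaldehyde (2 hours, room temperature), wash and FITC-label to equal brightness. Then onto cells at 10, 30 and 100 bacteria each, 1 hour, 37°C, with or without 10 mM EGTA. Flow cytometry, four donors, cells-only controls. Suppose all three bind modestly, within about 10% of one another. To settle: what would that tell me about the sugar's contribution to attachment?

The obvious reading is that the terminal sugar contributes little. The variants are matched, equally bright and tested over a tenfold dose range, so a strong preference for one sugar ought to show.

That requires the sugars to be intact when the bacteria meet the cells, and my fixative contains periodate. Periodate cleaves the bond between neighbouring carbons that both carry hydroxyls. Terminal galactose, GalNAc and GlcNAc all have such a pair at C3 and C4, and these are the hydroxyls that C-type lectins such as MGL and DC-SIGN bind through calcium.

Could enough survive? The usual recipe contains about 10 mM periodate, a large excess over the bacterial sugars, and two hours at room temperature goes well beyond the brief, cold treatment used to oxidise sialic acid selectively. I should expect extensive loss of galactose and GalNAc, whose cis diols react readily, and slower damage to GlcNAc. Treating all three alike doesn't help, because the treatment removes the very feature that distinguishes them.

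My controls would miss this. FITC labels amines, so equal brightness says nothing about the sugars. EGTA might have little effect, but that would be true whether lectins were irrelevant or their ligands had been destroyed. The modest binding left could come from shared surface proteins or nonspecific sticking.

I'll therefore use paraformaldehyde alone, or unfixed bacteria, and confirm that the termini survive preparation by lectin staining, for example with Helix pomatia agglutinin for GalNAc. The ratios, donors and EGTA arm can stay.

As planned, similar binding would tell me essentially nothing about the native sugar's contribution, because the fixation could produce that result even if the sugar mattered greatly.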